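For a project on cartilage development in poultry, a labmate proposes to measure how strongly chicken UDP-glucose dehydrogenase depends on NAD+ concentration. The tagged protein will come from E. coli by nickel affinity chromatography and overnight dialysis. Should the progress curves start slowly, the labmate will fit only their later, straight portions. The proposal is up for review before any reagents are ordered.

Add a test for bound nucleotide. Human UDP-glucose dehydrogenase from E. coli starts slowly because it holds UDP-4-keto-xylose, an inhibitor that dialysis leaves behind. Its apparent Km for UDP-glucose is about doubled, and the inhibitor probably also explains a far larger rise for NAD+. That is reason to examine the chicken protein, because trimming the curves would not remove an inhibitor.

Record a short-path spectrum of imidazole-free protein near 7 mg/mL. Give it one minute of boiling, cool it, spin it down and look for released nucleotide near 262 nm in the supernatant. Inspect the earliest part of the 340 nm trace too, preferably by stopped flow.

If nucleotide is present, try washing the resin-bound protein with 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2, without glycerol, until the 260 nm peak is over. Then elute and dialyze. This is established for human enzyme on TALON, so verify that the chicken protein withstands the pH and that the nucleotide comes off on nickel resin.

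The NAD+ series should go ahead only with a batch shown to be free of nucleotide.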